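A control that omits a whole reagent hides what any similar material would do. For example, mast cells in marrow cultures bind antibodies indiscriminately, probably through their granules. A tube without the identifying antibodies can't reveal this, so mast cells get assigned to other lineages. Irrelevant antibodies expose the error.

Likewise, tiny lipid-protein disks that deliver a signalling protein can boost mouse blood progenitor numbers even when empty, for unknown reasons. Comparison with buffer awards that growth to the cargo, whereas empty disks show the carrier's share.

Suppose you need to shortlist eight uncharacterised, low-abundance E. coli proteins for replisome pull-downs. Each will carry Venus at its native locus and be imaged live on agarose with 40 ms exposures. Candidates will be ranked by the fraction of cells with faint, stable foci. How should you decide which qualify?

Every candidate arrives attached to other material, whose effects can pass as its own. Here Venus corresponds to the antibody or disk, so raw rankings could send nonbinders to pull-down.

Unfused Venus at low expression can yield stable-looking foci at fork-like positions in around 30% of cells, while untagged cells stay below 1%. The cause is unknown, and experience varies between labs, so measure it here.

1. Make a Venus-only strain for each promoter, retaining its translation signals. Compare brightness and growth, and never borrow another promoter's background.
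2. Establish your detection limit with tagged DnaX (about three copies per fork) and HolA (one).
3. Image washed stationary-phase cells in salts, confirming that they aren't growing.
4. Shortlist fusions that exceed both their Venus-only and non-replicating controls across independent experiments. Record those without an excess as undetected at your limit.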